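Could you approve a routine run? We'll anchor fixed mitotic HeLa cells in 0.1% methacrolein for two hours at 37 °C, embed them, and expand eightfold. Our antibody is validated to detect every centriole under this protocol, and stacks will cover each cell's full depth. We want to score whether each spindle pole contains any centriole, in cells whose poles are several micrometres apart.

The usual concern would be centrioles missed outside the focal plane, but your full-depth stacks cover that.

I did pause over the long incubation, since a reaction taken past its best point can degrade the result it was meant to secure. For this anchoring, that point is about 7–10 minutes. Beyond it, dense structures swell less than the gel, probably because they are overfixed, and by three hours centrioles are about a third smaller. Yours may well be undersized.

To mislead you, though, that would have to affect a size measurement, or hide something you need to see. You are scoring presence at widely separated poles, with detection already established under these conditions. A narrow centriole still counts as present, and still sits at the same pole. Run it as written, with the two-hour anchoring, and score the poles as usual.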